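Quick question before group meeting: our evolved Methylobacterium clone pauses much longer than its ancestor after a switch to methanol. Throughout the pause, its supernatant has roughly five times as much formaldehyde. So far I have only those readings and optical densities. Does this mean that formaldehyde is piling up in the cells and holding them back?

Not necessarily. A paused clone can leak that much while keeping normal internal levels and full viability. Inoculate clone and ancestor densely, near OD600 0.2, and take colony counts and 5 mL pellets every two to three hours. Drain the pellets thoroughly, bead-beat them in buffer, and run a Purpald assay on the cleared extracts. Multiply each concentration by buffer volume over total cell volume. Toxicity is supported, though not proven, if the clone exceeds its ancestor internally while dying. If both measures stay normal, suspect carbon loss.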